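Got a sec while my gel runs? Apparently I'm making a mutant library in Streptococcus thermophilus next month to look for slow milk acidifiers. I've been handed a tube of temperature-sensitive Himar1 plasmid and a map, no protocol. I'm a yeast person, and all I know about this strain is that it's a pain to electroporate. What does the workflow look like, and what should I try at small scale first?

You only need a few transformants. You grow them cool so the plasmid replicates, let Himar1 hop, then warm them to lose the plasmid and select for chromosomal insertions. I'd pilot steps 1 to 4 in 10 mL cultures now.

1. Check the map for which marker is inside the transposon, whether the backbone has its own, and whether the transposase needs inducing. The temperatures below assume a pGhost-type origin.

2. Transform and select at 28 to 30°C on M17 with lactose, allowing two or three days. Erythromycin, if that's your marker, is usually used at 2 to 5 µg/mL. Try about 1 µg of desalted DNA with glycine-grown cells. If that fails, many strains become naturally competent with ComS peptide in peptide-free defined medium.

3. Freeze several clones immediately. Grow them briefly at 30°C, inducing if needed, since long passaging lets early insertions dominate. If your Himar1 is the hyperactive C9, that's a good first choice here. Only if clones fail or decline under selection while an empty-vector control thrives would I try the milder E137K version with tighter expression, to limit premature hopping.

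4. Dilute 1:100 without antibiotic, grow at 42°C for a few hours, and plate at 42°C with and without transposon selection to measure yield. Check 50 colonies for backbone loss by patching or PCR, and map 10 to 20 insertions. Retained backbone calls for longer curing, though it can mean integration. Repeated sites call for less outgrowth or another starting clone.

5. Scale up across independent cultures. With roughly 2,000 genes, 5,000 to 6,000 arrayed mutants will cover most nonessential ones.

6. Screen in 96-well plates of 10% skim milk with bromocresol purple at 42°C, using a 1 to 2% inoculum and wild-type and blank wells. Scanning the plates from underneath every half hour gets around milk's opacity. Retest hits with a pH meter and in M17 to separate milk-specific defects from general sickness, then map and complement them.

Try the milk assay on wild type this week. Strains lacking the PrtS protease already acidify slowly and may need a little casein hydrolysate, although too much will hide nitrogen metabolism mutants.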